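Nicotinamide, added to yeast, uncovers a brief rise in the chemical mark on new histone proteins at a repaired DNA break. Without it the signal stays level, probably because enzymes remove the mark about as quickly as it appears.

Bacterial counts inside macrophages have a similar blind spot. Strains that often slip out alive are killed by antibiotic in the medium, and get scored as poor survivors within the cell. Both readouts omit whatever has gone.

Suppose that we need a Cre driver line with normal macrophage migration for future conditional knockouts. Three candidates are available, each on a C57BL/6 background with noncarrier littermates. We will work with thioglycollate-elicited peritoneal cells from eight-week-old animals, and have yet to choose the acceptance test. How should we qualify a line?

Any test based on what remains in one place confounds supply with loss. Here recruitment supplies cells, and emigration removes them, as erasure and escape do above. Those losses make signals too low, whereas reduced emigration would prop ours up and let a faulty line pass.

Never qualify a line on late counts alone. They can be normal despite defective migration, plausibly because cells enter and leave more slowly.

1. Inject 1 mL of 4% thioglycollate intraperitoneally.
2. On day 4, randomize carriers and noncarriers to 1.25 µg of intraperitoneal lipopolysaccharide (LPS) or PBS.
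3. Lavage four hours later, confirm that LPS clearly lowered noncarrier counts, and compare LPS/PBS ratios.
4. Run transwells on LPS-unexposed macrophages, whatever the counts.
5. Approve the line only if both assays' confidence intervals fall within predefined equivalence margins.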